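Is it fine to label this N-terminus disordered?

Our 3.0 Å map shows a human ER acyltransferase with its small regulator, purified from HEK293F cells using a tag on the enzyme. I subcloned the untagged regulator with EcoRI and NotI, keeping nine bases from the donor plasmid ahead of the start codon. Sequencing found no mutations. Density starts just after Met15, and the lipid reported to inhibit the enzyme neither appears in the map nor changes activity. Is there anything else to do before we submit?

Show that those residues exist. Your nine donor bases may be diverting initiation to Met15, and a shortened regulator can give a fine structure while losing lipid control. Delete the nine bases, preserving the second residue, and separately build a Met15-start control. Run old, new and control complexes together on a gel that resolves 1.5 kDa, then compare lipid inhibition. Intact regulator should give one band above the control; use mass spectrometry if unsure. This effect rests on limited evidence, but missing density alone cannot justify the label "disordered".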